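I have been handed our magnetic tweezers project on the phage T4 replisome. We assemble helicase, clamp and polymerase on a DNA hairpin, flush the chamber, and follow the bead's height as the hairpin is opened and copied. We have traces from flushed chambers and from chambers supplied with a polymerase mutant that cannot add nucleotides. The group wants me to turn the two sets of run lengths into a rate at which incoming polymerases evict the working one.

A run's length reflects both eviction and spontaneous stopping, and added protein can change either. I can write L ≈ v/(k₀(c) + k_ex·c), with fork speed v, mutant concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. Subtracting my two values of v/L assumes that k₀ stays fixed. If the mutant binds and steadies the helicase, k₀ falls, which could hide eviction or even lengthen runs.

So I need a third set, with active polymerase at the same concentration, and I must confirm that the mutant also lacks exonuclease activity. Shorter runs with mutant than with active enzyme would suggest exchange. Equal gains over the flushed chamber would suggest stabilization that needs no catalysis, which I can test by giving the mutant to helicase alone and looking for longer unwinding.

I will measure uninterrupted runs separately from total travel. A mutant that merely fills a vacancy cannot shorten a run, since that run had already ended. Whether T4 shows any stabilization on our hairpin is open, so I will quote no rate before these comparisons.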